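Anyone testing a harmful enzyme in yeast would assume that mutating its active site makes it harmless, if catalysis does the harm. Yet an abundant mutant can still prevent growth, probably through a trace of catalysis, suggesting the wrong conclusion.

Psychologists similarly ask people to abandon deliberate aiming while reaching under distorted visual feedback, so that only automatic adjustment remains. Aiming probably survives in part, and the automatic system gets the credit. Both fields risk assigning one process's leftovers to another.

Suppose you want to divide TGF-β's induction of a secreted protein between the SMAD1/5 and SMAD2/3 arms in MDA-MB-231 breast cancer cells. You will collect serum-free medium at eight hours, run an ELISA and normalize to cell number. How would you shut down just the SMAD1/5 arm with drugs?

Dividing an effect by subtraction requires one contributor to reach zero. Otherwise its remnant is booked to the other. The parts match as follows:

- An inhibitor corresponds to the mutation or the instruction.
- Surviving phospho-SMAD1/5 corresponds to trace catalysis or lingering aim.
- SMAD2/3, like automatic adjustment, would get too much credit.

The remedy is particular to these receptors. At 1 µM, LDN-193189 wipes out BMP-induced SMAD1/5 phosphorylation but merely lowers the TGF-β-induced signal, possibly because inhibited ACVR1 still supplies SMAD1/5 to TGFBR1. Pair it with 0.125–0.25 µM SB-431542, which takes out the residue while largely preserving SMAD2 phosphorylation. From one-hour blots, calculate (inhibited − unstimulated) / (TGF-β alone − unstimulated). Collect your medium using the lowest SB-431542 dose that puts this near zero for phospho-SMAD1/5 and keeps it near one for phospho-SMAD2.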